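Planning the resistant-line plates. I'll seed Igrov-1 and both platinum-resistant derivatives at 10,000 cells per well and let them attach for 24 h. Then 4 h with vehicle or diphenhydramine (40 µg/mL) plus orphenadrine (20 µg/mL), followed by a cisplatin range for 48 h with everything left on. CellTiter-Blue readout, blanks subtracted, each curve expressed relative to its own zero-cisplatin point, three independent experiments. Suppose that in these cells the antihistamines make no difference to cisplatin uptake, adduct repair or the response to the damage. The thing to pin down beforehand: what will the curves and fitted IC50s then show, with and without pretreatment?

CellTiter-Blue reports the total reducing activity in each well, roughly the number of live cells multiplied by their metabolic rate. The antihistamines come to roughly 150 µM and 70 µM and are present for 52 h, so they could well lower that signal by themselves. Could this pass for sensitization?

It would need to survive the normalization. The pretreated curve is divided by wells containing antihistamines without cisplatin, which have had the same dose for the same time. Under the stated assumption, cisplatin affects the same fraction of cells in either arm, so the antihistamine effect is a constant multiplier and cancels.

For illustration, suppose the mixture alone leaves 70% of the signal and a given cisplatin dose leaves 50%. The combination gives 35% of the untreated signal, but 35 divided by 70 is again 50%. The same holds at every dose, and it also holds for a proportional effect on resazurin reduction. Blank subtraction removes the background that would otherwise distort the ratio. Only toxicity severe enough to bring the signal close to the blank would spoil the fits, and that would be obvious in the raw zero-cisplatin readings already being collected.

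Each line has its own reference wells, so it also doesn't matter if the three lines tolerate the mixture differently. Raw fluorescence may be lower throughout the pretreated arm, with somewhat more scatter after scaling, but there is no reason for a systematic shift along the cisplatin axis.

Expected result: within each line, the normalized curves with and without pretreatment will both start at 100% and overlap within experimental error. Fitted IC50s will be the same, giving a pretreated-to-vehicle ratio of about 1 across the three experiments. Both resistant derivatives will remain to the right of parental Igrov-1, with their fold resistance unchanged.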